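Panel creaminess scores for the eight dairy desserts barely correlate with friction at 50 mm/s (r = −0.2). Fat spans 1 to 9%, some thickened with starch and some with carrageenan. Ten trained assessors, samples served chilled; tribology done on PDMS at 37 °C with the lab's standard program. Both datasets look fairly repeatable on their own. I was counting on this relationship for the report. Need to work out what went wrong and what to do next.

Possibly nothing went wrong. My best bet is that friction at one speed misses much of what drives creaminess in this set, especially thickness. Also, with eight products, r = −0.2 has a 95% interval of roughly −0.8 to +0.6, so a relationship is not ruled out.

I would work through these in order:

1. The thickeners may be masking the fat effect. Plot creaminess against friction, marking thickener and fat level, and look for separate trends. Then measure viscosity at about 50 s⁻¹, which may predict the scores better.
2. The speed may put different desserts in different lubrication regimes. If you have full curves, examine about 1 to 10 mm/s and replot against viscosity times speed. If the program averages sweeps or discards the first, also try first sweeps alone, since sliding may release fat and blur differences between desserts. Treat any improved correlation as exploratory.
3. The temperatures differ. Chilled dessert only partly warms in the mouth, whereas 37 °C melts nearly all the milk fat and softens carrageenan gels. Rerun four contrasting samples at 15 to 20 °C.
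4. Saliva is probably missing from the standard program. Amylase rapidly thins starch but not carrageenan, so repeat those four with saliva or amylase at a fixed mixing time.

Start with the plots, since they need no new measurements. If the reruns change the ranking, measure all eight that way. Otherwise, report that friction under these conditions did not predict creaminess, and show its relationship with fat and viscosity, fitting one predictor at a time.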